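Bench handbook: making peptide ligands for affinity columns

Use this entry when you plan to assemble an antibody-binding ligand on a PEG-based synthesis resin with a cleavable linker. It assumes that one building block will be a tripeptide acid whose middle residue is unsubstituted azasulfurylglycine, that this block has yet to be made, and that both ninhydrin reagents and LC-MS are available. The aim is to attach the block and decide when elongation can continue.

1. Prepare the block as a tert-butyl ester with N-terminal Alloc, which leaves Fmoc available for a second site.
2. Protect the sulfonyl-bound hydrazide nitrogen. This step matters most, because an unprotected block can deliver mainly its N-terminal residue. Evidence is limited to one fragment on lysine-loaded Rink amide resin, so treat that as a risk here. Use Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 at room temperature. Losing about a third is cheaper than losing the block.
3. Expose the carboxyl group with 1:1 TFA/dichloromethane for 1.5 hours.
4. Shake the resin with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each) in DMF for 18 hours. Cap so that leftover amines cannot grow.
5. Analyze a cleaved sample by LC-MS. Ninhydrin cannot distinguish intact chains from those two residues short, since neither has a free amine.
6. Remove Alloc and elongate only if the intact product has formed in good conversion.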